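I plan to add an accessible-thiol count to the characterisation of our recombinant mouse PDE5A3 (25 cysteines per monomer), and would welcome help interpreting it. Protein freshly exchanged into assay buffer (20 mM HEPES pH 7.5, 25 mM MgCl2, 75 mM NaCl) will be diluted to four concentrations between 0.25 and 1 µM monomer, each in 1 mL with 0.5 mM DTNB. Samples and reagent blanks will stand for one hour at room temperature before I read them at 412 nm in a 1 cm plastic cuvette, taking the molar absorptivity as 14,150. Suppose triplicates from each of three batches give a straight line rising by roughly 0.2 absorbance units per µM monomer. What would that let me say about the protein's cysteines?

Let's begin with the yellow product. Each thiol that reacts with DTNB releases one TNB anion, and 1 µM of that gives 0.01415 absorbance units in our cuvette. A slope of 0.2 therefore means about 14 thiols per monomer. Our readings should run from about 0.05 to 0.2 above blank, and DTNB remains in at least twentyfold excess even over all 25 cysteines.

Could the conditions distort that conversion? TNB has a pKa near 4.5, so it is fully ionised at pH 7.5. These salts and the temperature should shift its absorptivity by a few percent at most, whereas miscounting by one thiol takes about 7%. DTNB hydrolyses slowly at this pH, and the blanks stand for the same hour. Any background shared by all the tubes also goes into the intercept, leaving the slope alone.

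What would we see if the protein had no reactive thiols? We would get an almost flat line, unless something else rose with the protein. Carried-over reductant could do that, but we have just exchanged the buffer. As a rough illustration, 1% carryover of 1 mM DTT in a 20 µM stock adds only one apparent thiol per monomer. Scattering from roughly 0.1 mg/mL soluble protein is also far too weak to supply this signal.

Finally, an hour allows partly buried cysteines to react as the protein breathes or loosens on modification. That defines what we mean by accessible without invalidating the count.

We can report that about 14 of the 25 cysteines per monomer, a little over half, react with DTNB in one hour at pH 7.5 and room temperature without denaturant, with accuracy tied to our protein concentration. The other 11 or so may be buried, slow to react or oxidised. The assay neither identifies them nor shows that they form disulfides.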